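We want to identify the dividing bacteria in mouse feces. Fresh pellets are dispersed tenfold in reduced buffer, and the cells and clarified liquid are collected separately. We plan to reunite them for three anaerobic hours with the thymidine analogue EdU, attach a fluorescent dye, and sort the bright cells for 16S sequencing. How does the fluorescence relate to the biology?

Mix the clarified liquid 1:1 with reduced BHI broth containing hemin before adding cells. The reason follows from how the signal forms.

A cell becomes bright only by incorporating EdU into new DNA during the incubation. Its brightness therefore depends on the medium, whatever it was doing in the mouse. Diluted fecal supernatant alone gives essentially no labeling, probably because it cannot sustain replication. Half broth labels about as well as pure broth while retaining some fecal material.

Incubate anaerobically in that mixture with 20 µM EdU for three hours at 37°C, then fix, click and stain DNA. Background also produces bright events, so:

Labeled fraction = positives / DNA-stained cells − the same ratio in a clicked no-EdU control.

Since broth supports the signal, it measures replication potential in that medium. It cannot establish replication in the gut, and some growing taxa never label. Judge enrichment against the whole incubated community.

The ratio rests on one laboratory's healthy mice, so check it with a pure-broth tube alongside.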